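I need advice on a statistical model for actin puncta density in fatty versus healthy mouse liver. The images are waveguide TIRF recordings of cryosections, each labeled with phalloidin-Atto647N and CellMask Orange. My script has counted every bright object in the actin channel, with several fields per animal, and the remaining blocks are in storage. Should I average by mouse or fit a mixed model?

Redo the counts before fitting anything. On waveguides, phalloidin plus CellMask creates dense spots that your script would score as puncta. Switching fluorophores won't cure this, so cut fresh sections for phalloidin alone and put CellMask on separate chips. The size of the bias is unknown, so compare against co-stained sections under matching settings. In your existing images, exclude scattered dense spots and report them as probable co-staining artifacts. Anatomically plausible actin, such as that around bile canaliculi, remains interpretable. Then average the phalloidin-only densities by mouse and compare groups.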